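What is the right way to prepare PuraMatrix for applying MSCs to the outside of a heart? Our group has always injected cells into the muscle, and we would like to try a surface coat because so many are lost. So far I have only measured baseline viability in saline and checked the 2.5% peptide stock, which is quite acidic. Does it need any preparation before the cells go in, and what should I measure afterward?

Sonicate it to lower the viscosity, but do not adjust its pH. Taking it to neutrality with NaOH makes aggregates and kills more cells than leaving it alone. Dispersing the aggregates with ultrasound is a false fix: survival recovers and the gel passes a tilt test, yet hardly any remains on a beating heart an hour later. It probably needs to complete assembly where you put it.

Dilute the stock with concentrated sucrose to give 1.6–2.0% peptide in about 10% sucrose. At the operating table, gently combine it with an equal volume of cells in Hanks' balanced salt solution and spread it in drops. A rat heart takes about 80 µL containing a million cells. Keep to the resulting 0.8–1.0%, because weaker coats slip and 1.2% reduces viability. The pH will be 4–5, which MSCs generally withstand for an hour.

The warning about base rests on little data, and your cells could be unusually sensitive to acid. Stain for death at 10 and 60 minutes alongside saline controls, and verify that labeled cells remain on the heart an hour after chest closure.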